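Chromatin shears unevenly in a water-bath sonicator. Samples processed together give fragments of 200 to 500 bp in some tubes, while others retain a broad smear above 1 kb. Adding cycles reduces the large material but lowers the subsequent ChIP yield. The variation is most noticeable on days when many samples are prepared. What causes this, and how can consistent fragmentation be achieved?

The likeliest cause is that tubes receive unequal acoustic energy, made worse by a crowded holder and a warming bath on busy days. Extra cycles then overprocess the chromatin that has already sheared, damaging epitopes and lowering yield.

Sonicate in small batches of fixed size, using a rotating holder if available and filling empty positions with tubes containing the same volume of water. Keep the water at the marked level and at 4°C, let it cool between runs, and avoid floating ice, which absorbs energy. Use the manufacturer's recommended tubes and identical volumes and cell concentrations, typically 1 to 3 million cells per 100 µl and 100 to 300 µl in a 1.5 ml tube.

The next possibility is uneven crosslinking, because large batches often leave some samples in formaldehyde longer. Stagger the additions so that each receives exactly 10 minutes in 1% formaldehyde before glycine quenching. Long waits on ice also allow nuclei to settle and SDS to precipitate. Resuspend each sample fully, warm cloudy ones briefly until the SDS dissolves, and avoid foam.

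To distinguish these causes, pool one lysate, divide it across a full holder and sonicate as usual. Reverse the crosslinks, treat with RNase and proteinase K, and run the purified DNA on a 1.5% gel. Variation between these identical aliquots implicates the sonicator or tubes, while uniform results point to fixation or lysis. Then run a time course, such as 5, 10, 15 and 20 cycles of 30 seconds on and 30 seconds off, and adopt the fewest cycles that give mostly 200 to 500 bp. Mixing and briefly spinning the tubes every five cycles helps, since droplets on the walls escape shearing.

For large experiments, freeze fixed pellets at −80°C and shear them in manageable groups. If identical aliquots still vary, have the bath serviced, or switch to a focused ultrasonicator or micrococcal nuclease digestion, which is particularly suitable for histone marks.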